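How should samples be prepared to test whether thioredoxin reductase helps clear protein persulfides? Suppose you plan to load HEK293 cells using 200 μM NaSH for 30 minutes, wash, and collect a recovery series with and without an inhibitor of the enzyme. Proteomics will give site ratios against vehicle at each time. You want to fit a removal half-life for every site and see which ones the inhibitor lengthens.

Untreated cells already yield many putative persulfide peptides, so finding a site at time zero doesn't show that you loaded it. This pulse leaves almost no HEK293 sites measurably above vehicle. With no added signal to decay, fitted half-lives would say nothing dependable about clearance.

Check loading before collecting the series. Compare NaSH with vehicle at the end of the pulse, alongside 200 μM Na₂S₄ for 30 minutes, which raises nearly all quantified sites. Divide each ratio by the median for non-cysteine peptides in the unenriched input, since centering the enriched ratios would hide broad loading. Your own check matters because sulfide results conflict between laboratories, for unexplained reasons. In several other cell types, longer treatments do increase total persulfidation.

If both donors fail, examine the reagents, enrichment and normalization. If only Na₂S₄ succeeds, you can test other NaSH doses and times, or load with polysulfide and describe the result as clearance after polysulfide treatment. Begin the recovery series only with a treatment that demonstrably raises the starting signal.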